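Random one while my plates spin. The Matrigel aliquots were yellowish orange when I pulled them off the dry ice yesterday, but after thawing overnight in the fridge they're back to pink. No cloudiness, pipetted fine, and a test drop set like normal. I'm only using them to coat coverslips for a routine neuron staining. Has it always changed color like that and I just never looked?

Yes, it's always done that. Matrigel contains phenol red and bicarbonate buffer, and freezing and carbon dioxide from the dry ice shift the pH enough to turn it yellow or orange. The pink returns as it thaws and equilibrates.

Yours is clear, pipettes well and sets normally, so go ahead and coat your coverslips, keeping it on ice and diluting in cold medium as usual.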